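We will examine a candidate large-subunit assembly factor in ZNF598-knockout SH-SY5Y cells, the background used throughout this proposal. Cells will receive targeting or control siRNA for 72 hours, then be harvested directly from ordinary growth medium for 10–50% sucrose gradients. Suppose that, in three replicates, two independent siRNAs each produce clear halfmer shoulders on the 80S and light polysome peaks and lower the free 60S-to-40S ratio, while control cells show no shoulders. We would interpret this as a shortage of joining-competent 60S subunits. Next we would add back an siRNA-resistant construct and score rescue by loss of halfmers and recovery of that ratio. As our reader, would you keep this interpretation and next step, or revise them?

A halfmer is an mRNA carrying an extra small subunit that has not been joined by a large one. The shoulders alone could therefore reflect either too few usable 60S subunits or a defect in the joining step. The accompanying fall in the free 60S-to-40S ratio matters, because a pure joining defect would generally leave free 60S abundant. Together, the observations favour a shortage, and your wording sensibly stops short of naming the affected assembly step.

The ZNF598 knockout deserves a moment, since these cells are impaired in responding to collided ribosomes. Persistent collisions, however, involve complete 80S ribosomes and would add material at disome and higher positions, without readily explaining intermediate shoulders alongside depleted free 60S. The controls share the genotype and show no shoulders. The background might influence the size of the effect, but it does not undermine a comparison made within it.

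Handling is also an unconvincing explanation. Harvesting directly from growth medium avoids a starvation or drug challenge that could disturb initiation, and a buffer or gradient artefact should appear in control lysates too. Seventy-two hours allows secondary stress responses, but reduced initiation typically collapses polysomes into monosomes and would not by itself produce this subunit imbalance. A 10–50% gradient is suitable, and clear shoulders in three replicates would settle any question of resolution.

That leaves off-target silencing, already unlikely with two independent siRNAs, and the resistant construct tests it directly. Your two rescue readouts track both the subunit deficit and its consequence for initiation. Rescue would not prove that the factor acts physically on pre-60S particles, but your present interpretation does not require that.

I would keep both the interpretation and the next step. The stated profiles would make me confident of a shortage of joining-competent 60S subunits in these cells. Proceed with the siRNA-resistant add-back, scoring loss of halfmers and recovery of the free 60S-to-40S ratio as proposed.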